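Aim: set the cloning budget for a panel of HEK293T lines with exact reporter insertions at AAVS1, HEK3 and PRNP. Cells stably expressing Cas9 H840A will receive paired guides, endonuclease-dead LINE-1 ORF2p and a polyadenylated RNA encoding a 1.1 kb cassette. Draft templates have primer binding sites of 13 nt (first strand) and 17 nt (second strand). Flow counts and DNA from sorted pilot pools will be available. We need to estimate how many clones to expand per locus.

The budget will rest on junction sequences, because counting every fluorescent cell as correct would underestimate the screening required. At AAVS1, the draft lengths give indels in around half of first-strand reads despite sorting, although the second-strand end is nearly clean.

Pilot templates will instead carry 30 nt at both ends. At AAVS1 this yields about four-fifths clean first-strand reads at a similar insertion rate, which 50 nt would lower. No estimate will be transferred between loci. HEK3 is expected to be nearly all clean, whereas PRNP retains first-strand errors, mostly unexplained deletions of a genomic T tract.

We will sequence each junction separately in independently edited pools, using gel cuts and analysis windows wide enough to retain indels, and calculate indel-free fractions. Dividing the number of clones wanted by the lower fraction gives only a rough, optimistic budget, since both ends and the payload must be right in the same allele. We will commit to cloning where that budget is affordable, and accept clones only after long reads span the insertion.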